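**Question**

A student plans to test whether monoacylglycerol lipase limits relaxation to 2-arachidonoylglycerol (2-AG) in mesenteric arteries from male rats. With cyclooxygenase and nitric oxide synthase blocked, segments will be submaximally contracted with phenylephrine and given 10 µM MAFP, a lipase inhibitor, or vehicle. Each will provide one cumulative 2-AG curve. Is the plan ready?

**Model answer**

Desensitisation between successive curves is no concern, because each segment provides only one.

The weak point is attributing everything one blocker does to one enzyme. A blocker that also acts on another contributor distorts the target's apparent share. Catalase, used to remove peroxide from honey, can also weaken a second antibacterial ingredient, making peroxide look too important.

Here, any tone removed by MAFP itself would be counted as potentiation of 2-AG, exaggerating the lipase's role.

The plan needs revising. Limited evidence indicates that MAFP relaxes these arteries above 30 nM, by an unknown mechanism, and 10 µM is about 300 times that. Extra phenylephrine may restore tension without removing the confound. Use 30 nM MAFP, and 300 nM JZL184 in separate segments for confirmation, each for 40 minutes, which is sufficient to enhance relaxation. Beforehand, test each alone against vehicle in contracted segments for a curve's duration, and reduce the concentration if tone declines.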